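A measurement along one axis merges any species that coincide on it. In the gene therapy vector AAV8, particles exposing a normally hidden protein segment match ordinary ones in density. Without magnesium they largely overlap in charge-based chromatography too, so the preparation looks deceptively uniform.

Similarly, some air-sensitive lanthanide complexes have their main X-ray absorption peak almost exactly where their oxidized counterparts do. Telling them apart takes another feature, a faint shoulder belonging to the oxidized form. In neither case does the main peak establish identity.

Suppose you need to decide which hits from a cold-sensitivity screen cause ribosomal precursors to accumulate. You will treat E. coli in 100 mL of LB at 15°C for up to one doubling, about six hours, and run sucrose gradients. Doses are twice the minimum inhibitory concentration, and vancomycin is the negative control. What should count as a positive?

Here the single axis is sedimentation, and the coinciding species are large-subunit precursors and possible damage products. Accepting every 40S peak would overcall assembly defects. Even vancomycin, which acts on the wall, can add one after a doubling, perhaps through lysis. No buffer change or telltale shoulder is established for distinguishing it, so use independent evidence.

1. Add [14C]-uridine with each drug, including vehicle, vancomycin and translation-inhibitor controls.
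2. Sample at about 4, 55 and 360 minutes. If vancomycin gives a peak, compare earlier samples.
3. Test early particles for immature rRNA and assembly factors against matching vehicle fractions.
4. Wash out the drug and chase with 1000-fold unlabelled uridine for three hours, beside vehicle. Count particles as productive precursors only if their label moves into mature ones.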